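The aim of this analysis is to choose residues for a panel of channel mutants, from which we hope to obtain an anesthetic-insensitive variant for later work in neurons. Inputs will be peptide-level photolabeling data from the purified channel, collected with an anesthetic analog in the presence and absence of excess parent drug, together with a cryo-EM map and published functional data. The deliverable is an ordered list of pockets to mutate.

A panel drawn only from drug-protected adducts could omit the pocket needed for insensitivity. In detergent-solubilized HCN1, excess propofol does not clearly reduce AziPm labeling of S6, which adjoins a probable propofol site. Whether our channel behaves similarly remains to be checked.

We will therefore use protection to set the order, although this is not proven to select better mutants. Protected sites that label at low concentration and plateau will come first. Reproducible unprotected adducts will remain unresolved candidates, entering the panel whenever structural or functional evidence supports a pocket within one to two helical turns.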